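Deflect a mouse's whiskers while stimulating its cortical neurons with light, and cells tuned to that touch give roughly the sum of their two separate calcium responses. Other cells fall short, for unknown reasons. An average suggests a moderate shortfall everywhere, which describes neither group.

Geneticists meet this pattern when asking which proteins' binding sites are disrupted by variants that open or close chromatin. Across a whole tissue, a protein working in one cell type is lost among irrelevant DNA regions. It emerges when that type's regions are tested alone. The biology differs, but both summaries blur a selective effect.

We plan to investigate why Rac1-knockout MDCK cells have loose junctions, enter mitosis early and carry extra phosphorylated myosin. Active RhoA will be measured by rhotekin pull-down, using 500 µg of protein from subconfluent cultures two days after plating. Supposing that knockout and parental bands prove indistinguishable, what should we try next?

The sample pools cells in different states, although one defect belongs to a particular moment. When only a minority changes, the majority sets the result. Cells approaching mitosis may be the equivalent of the affected neurons or the one cell type, with the remaining phases supplying the dilution. Loading more protein would leave those proportions intact, and we might abandon RhoA wrongly.

Averaging cannot tell us which phase to examine. That lead comes from collecting duct cells, where Rac1 loss elevates RhoA activity in G2 without visibly shifting asynchronous lysates. In MDCK cells, it remains to be checked.

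Unlike neuronal recordings, a lysate cannot be sorted afterward. Repeat the pull-down on three cultures per genotype: asynchronous, G1/S after two blocks with 2 mM thymidine, and G2 after about 9 µM RO-3306 for 16–20 hours. Verify comparable enrichment by DNA content, lyse at the end of arrest, and compare genotypes phase by phase in at least three experiments.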